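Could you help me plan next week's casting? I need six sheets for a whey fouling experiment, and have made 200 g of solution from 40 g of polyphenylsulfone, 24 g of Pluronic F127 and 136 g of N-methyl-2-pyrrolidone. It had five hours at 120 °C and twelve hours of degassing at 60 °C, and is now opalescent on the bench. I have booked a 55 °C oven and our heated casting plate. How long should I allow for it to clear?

Cancel both bookings and find space in a laboratory freezer. Your batch is 20 wt.% polyphenylsulfone and 12 wt.% F127, which separates on heating and has two phases all the way from 20 °C to roughly 200 °C. No length of time at 55 °C will clear it.

1. The day before casting, gently blend in any layers and set aside a small sealed vial. Your heated steps are already complete.
2. Chill the sealed flask and vial to about −16 °C. Overnight is a starting guess, as no minimum is known. Gelling does not spoil the batch.
3. Next morning, allow a few hours for both to reach 20–25 °C without heating. Keep them shut against condensation.
4. Look for a transparent, freely flowing liquid with no layers or gel pieces. If it remains opalescent, chill it for longer.
5. Cast all six sheets promptly, with plate and blade at room temperature.

The cold homogenizes the mixture, but it is only metastable once back on the bench. Slow demixing gives you your casting window, so note when the vial turns hazy.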